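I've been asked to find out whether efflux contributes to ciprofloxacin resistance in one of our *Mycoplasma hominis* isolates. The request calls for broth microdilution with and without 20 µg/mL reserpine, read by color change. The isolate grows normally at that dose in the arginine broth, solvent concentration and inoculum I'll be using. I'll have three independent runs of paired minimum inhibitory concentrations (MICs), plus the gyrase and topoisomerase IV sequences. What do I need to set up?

My endpoint depends on growth, so anything else that holds the cells back could pass for better antibiotic activity. That is a real concern in the ATCC 25934 lineage of *M. hyopneumoniae*. In the medium where the effect is known, adding 20 µg/mL reserpine inhibits growth with no antibiotic present, and I would use 5 µg/mL there.

My isolate, though, grows normally at 20 µg/mL with the same broth, solvent and inoculum. That covers both the compound and what it is dissolved in. I have no reason to titrate or to lower the dose, so the work goes like this.

1. I'll prepare two identical twofold ciprofloxacin series, extending low enough to capture a large drop.
2. One series gets reserpine at a final 20 µg/mL, and the other gets an equal concentration of solvent.
3. I'll inoculate both from one suspension at the usual density. Each plate also gets sterile broth and the ordinary antibiotic-free controls, which are reserpine alone, solvent alone and untreated culture.
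4. When the untreated culture turns, I'll confirm that the other two growth controls have turned with it and that the sterile broth is unchanged. Each MIC is then the lowest ciprofloxacin concentration with no color change.
5. For each of the three runs, I'll divide the MIC without reserpine by the MIC with it. A consistent ratio of four or more suggests efflux, although it doesn't demonstrate transport. A twofold difference is within ordinary dilution error, and no shift would still leave room for a pump that reserpine doesn't block.
6. I'll read the ratios beside the target sequences, since an isolate can have both efflux and a target mutation.

The request is sound as written. I'll set up the plates at 20 µg/mL.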